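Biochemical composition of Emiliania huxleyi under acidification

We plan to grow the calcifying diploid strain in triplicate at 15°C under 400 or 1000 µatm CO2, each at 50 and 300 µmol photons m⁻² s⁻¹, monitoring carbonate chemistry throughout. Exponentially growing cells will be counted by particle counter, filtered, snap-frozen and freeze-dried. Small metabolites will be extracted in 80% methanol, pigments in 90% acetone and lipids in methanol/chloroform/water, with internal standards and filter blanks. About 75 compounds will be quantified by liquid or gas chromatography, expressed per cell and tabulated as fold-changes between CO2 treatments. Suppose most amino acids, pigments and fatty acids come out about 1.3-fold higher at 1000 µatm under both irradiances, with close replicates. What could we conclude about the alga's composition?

Let's write what we measure as a product: amount per cell equals amount per unit biomass times biomass per cell. Composition is the first factor, but our table contains both.

Now we look at the pattern. Amino acids, pigments and fatty acids come from different pathways and different extractions, yet they all rise by the same 30%. We could propose coordinated regulation, but one shared change in the denominator is much simpler. How large would it need to be? Cells with 30% more organic matter would do it, which at constant density means only about 9% more diameter. That is quite plausible in E. huxleyi, where elevated CO2 often raises organic carbon per cell, through greater fixation, slightly slower division or both. Close replicates and agreement across irradiances would follow just as well, and internal standards correct only for analytical losses.

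Could sampling produce a common factor too? These cells grow through the light period and divide mainly in darkness, so under a light cycle, harvests several hours apart could contribute. Matching harvest times removes that concern, but leaves any real CO2 effect on biomass.

So we can conclude that each cell contains about 30% more of these compounds, but we cannot conclude that the alga is richer in them. The likeliest reading is more organic biomass per cell with largely unchanged composition. We should collect parallel filters for particulate organic carbon, acidified to remove calcite, and for nitrogen, then express the compounds per unit organic carbon. Dry weight would mislead because it includes coccoliths, and counter-derived size is best checked on decalcified cells. If organic carbon per cell also rises 1.3-fold, our fold-changes collapse to about one. The compounds that depart from that common factor, including any that stay flat per cell, are then our candidates for real compositional change.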